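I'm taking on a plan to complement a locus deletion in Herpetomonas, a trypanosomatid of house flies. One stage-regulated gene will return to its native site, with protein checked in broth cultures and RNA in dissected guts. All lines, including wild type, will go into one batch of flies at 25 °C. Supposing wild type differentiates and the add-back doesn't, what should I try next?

Poor flies would be everyone's first thought, but wild type differentiating in the same batch would dispose of that. What bothers me is treating a first milestone as arrival. Whatever fails afterwards goes unseen, so restoration looks more complete than it is. Hormone-deficient fruit fly larvae given cholesterol can manage one moult, probably on residual enzyme activity, and get no further.

Gut RNA is my first moult. If I assume protein follows, I may reject a perfectly adequate gene. Leishmania add-backs can show normal protein in culture and transcript in insects, yet no detectable protein there. The reason is unknown, so for Herpetomonas I can only suspect it.

My next move would be to add a line carrying the whole locus, in its original order and spacing, and stain gut-derived cells from every line for the protein. I'll sample before the lines diverge, if expression starts that early, and compare matching stages against deletion background. Normal protein, with rescue only by the whole locus, would justify "insufficient". Absent protein could explain the stall or be explained by it, so I'd report only that this construct failed to rescue.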